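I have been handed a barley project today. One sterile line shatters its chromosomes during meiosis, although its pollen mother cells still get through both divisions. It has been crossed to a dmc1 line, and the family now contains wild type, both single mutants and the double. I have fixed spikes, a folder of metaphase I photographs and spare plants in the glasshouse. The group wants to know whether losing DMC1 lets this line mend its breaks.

My first impulse is to count cells with fourteen tidy univalents and call them repaired. But sisters are still joined in those photographs, and cohesion could be holding broken pieces in place. Centromeric cohesion lasts until anaphase II, so anaphase I won't settle it either.

I need older anthers, then. I'll find about 50 cells at anaphase II to early telophase II per genotype, from several plants, and count fragments and bridges, since a bare percentage could conceal partial repair. Earlier stages get separate tallies. Whole chromosomes distributed unevenly don't count as broken.

For each plant and stage, I'll divide fragmented cells by cells scored and compare the double with both singles. I can claim repair only if it stays near dmc1 after sisters part, and I can show that breaks form. Grain set should also approach that of dmc1, however poor that is.

The evidence for this masking is thin, comes from Arabidopsis and leaves the role of cohesion untested. I'll measure the gap between divisions in barley myself.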